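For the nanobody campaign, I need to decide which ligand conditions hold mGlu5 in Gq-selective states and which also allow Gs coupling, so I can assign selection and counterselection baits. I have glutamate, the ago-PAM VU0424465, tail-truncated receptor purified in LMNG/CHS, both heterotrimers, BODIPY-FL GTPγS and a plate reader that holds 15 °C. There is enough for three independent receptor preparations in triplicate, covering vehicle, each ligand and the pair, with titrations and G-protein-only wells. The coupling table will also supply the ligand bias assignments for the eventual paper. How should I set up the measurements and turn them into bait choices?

My two G proteins will not report on the same scale. Gs exchanges nucleotide fairly readily on its own, while Gq releases GDP slowly and may give a small signal with this probe. Each therefore needs its own baseline, and a weak ligand could look selective merely because one response falls below detection. Ligand fluorescence and solvent effects worry me less, since matched G-protein-only wells will expose them. Working at 15 °C should limit receptor decay, and three preparations will show whether the pattern repeats.

Repetition cannot tell me whether that pattern belongs to the receptor I want to describe. Mine lacks its tail and a bilayer, and it meets concentrated G protein without competitors. Glutamate alone may stabilize the active transmembrane domain poorly in detergent, whereas VU0424465 binds that domain directly. Gs coupling that appears only with the PAM could then reflect more of the same active state, or an interaction that hardly occurs in cells. I cannot tell how likely either is, but the consequence would be serious, because counterselecting between baits that share an active conformation would remove the nanobodies I want.

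I will run the planned titrations at constant solvent and detergent, subtract the matched G-protein-only initial rates, and compare ligand-induced increases over vehicle within each G protein. Before fixing baits or claiming bias, I will repeat the four conditions on full-length receptor in cells with direct Gq and Gs BRET sensors, keeping ambient glutamate low enzymatically for the conditions without it. A condition counts as Gq-selective only if it lacks Gs activity at a level of Gq activation where another condition clearly shows it. If both systems agree, the former becomes my selection bait and the latter my counterselection bait. Otherwise I will select on glutamate plus PAM, counterselect on vehicle, and report the table as coupling of truncated receptor in detergent.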